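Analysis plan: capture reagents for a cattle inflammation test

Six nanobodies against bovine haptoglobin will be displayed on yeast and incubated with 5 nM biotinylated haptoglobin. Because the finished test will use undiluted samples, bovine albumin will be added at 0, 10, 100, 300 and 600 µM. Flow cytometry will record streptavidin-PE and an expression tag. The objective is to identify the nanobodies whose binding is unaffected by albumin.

The upper albumin concentrations reach hundreds of micromolar, where target-binding cells can gain fluorescence while non-binders remain dark. A level curve could therefore conceal partial inhibition, even after blank subtraction.

Every concentration will accordingly include a reference haptoglobin binder from another scaffold that lacks albumin affinity. The parental scaffold and an irrelevant nanobody will reveal nonspecific staining, and the tag will be checked for albumin binding.

We will define S as background-subtracted PE divided by expression, R as S with albumin divided by S without it, and Q as R(nanobody)/R(reference). Provided the negatives stay flat, Q near one will indicate tolerance equal to that of the reference. Steadily decreasing Q will flag possible competition. Increases shared with the reference will be reported as retained binding, with no claim of improved affinity.

Q is unvalidated and assumes equal proportional enhancement, so we will match target occupancy where feasible and confirm with a second reference. Evidence for the rise is limited and comes from staphylococcal display. The reference curves will establish whether it occurs on our yeast.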